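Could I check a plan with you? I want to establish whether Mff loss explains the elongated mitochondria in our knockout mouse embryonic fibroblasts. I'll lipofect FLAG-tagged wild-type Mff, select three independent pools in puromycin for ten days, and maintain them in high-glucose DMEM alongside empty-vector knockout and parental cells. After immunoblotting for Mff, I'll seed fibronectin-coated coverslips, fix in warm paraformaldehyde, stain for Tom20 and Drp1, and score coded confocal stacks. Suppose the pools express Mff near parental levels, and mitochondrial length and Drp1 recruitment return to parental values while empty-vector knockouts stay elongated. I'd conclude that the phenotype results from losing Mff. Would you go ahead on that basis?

Mitochondrial shape can change within minutes, so it is worth asking whether anything these cells go through could shorten their mitochondria independently of Mff. Lipofection and puromycin are both stressful, and stress can promote fission. However, the acute effects of transfection should have passed after ten days, and the empty-vector knockouts undergo the same selection yet stay elongated. That also makes it unlikely that selection merely enriched an unusual subpopulation, particularly with three independent pools agreeing.

The cells then live in high glucose, are detached, and spread on fibronectin. Each step can influence the network, but all groups share those conditions, and the difference between parental and knockout cells survives them. Cooling or a long wait in buffer before fixation could distort morphology, but warm paraformaldehyde is a suitable way to preserve it, and the elongated controls would show that handling had not erased the phenotype.

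The construct raises two other possibilities. Excess Mff can drive fragmentation and might mask elongation from an unrelated defect, while a near-parental blot could conceal a mixture of high and low expressers. Such a mixture should leave some cells fragmented and others elongated, which your confocal scoring would reveal, and it fits poorly with both length and Drp1 recruitment returning to normal. The FLAG tag or choice of splice isoform could impair function, but that would chiefly complicate a failed rescue. Restored Drp1 recruitment indicates that the protein reaches the outer membrane and does its expected job.

I would go ahead as planned. With those results, I would be confident that Mff loss explains the elongation in these fibroblasts under your culture conditions, most likely through reduced Drp1 recruitment. The risk that an unrelated mutation or handling artefact accounts for the whole pattern is small.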